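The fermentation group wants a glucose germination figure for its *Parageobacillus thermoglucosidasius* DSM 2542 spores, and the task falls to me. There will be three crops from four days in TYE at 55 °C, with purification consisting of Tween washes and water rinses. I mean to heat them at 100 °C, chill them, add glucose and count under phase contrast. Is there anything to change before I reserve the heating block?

The usual approach is to heat-activate purified spores, and its flaw appears when the purification uses ethanol. In this strain, ethanol already activates the spores, and subsequent heating essentially abolishes their germination in glucose or lactose. A responsive stock then looks unresponsive.

So what will my spores meet before the block? They will be washed with Tween and water, with no ethanol at any stage. Heat does not block germination of spores purified with Tween alone. The objection to Tween washes is that they make ethanol activation unreliable, and I am activating with heat. My plan contains one activation and can stand.

I will heat each crop at 100 °C for 30 min and put it on ice for 15 min. The spores will then spend 4 h at 55 °C, at OD600 0.4–0.6, in 25 mM HEPES, pH 7.4, containing 100 mM glucose. I will score 100–150 from each crop and send the fermentation group the mean percentage that are dark or grey.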